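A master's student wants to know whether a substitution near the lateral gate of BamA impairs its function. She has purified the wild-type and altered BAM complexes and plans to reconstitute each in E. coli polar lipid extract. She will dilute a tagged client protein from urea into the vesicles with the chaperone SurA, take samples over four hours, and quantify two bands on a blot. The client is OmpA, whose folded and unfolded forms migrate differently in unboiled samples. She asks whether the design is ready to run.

**1. Identify what BamA does for the client before approving the lipid. What does it do here?**

It catalyses folding of the OmpA barrel. Polar extract supports that activity and allows little unassisted folding, so it is a suitable choice.

**2. When would the same vesicles be a poor choice, and does that apply?**

They would be a poor choice for following self-cleavage of CdiA, which appears to use BamA as a docking site and then insert without help from the gate. Extract can abolish that signal, and the starting lipid should then be DMPC, a saturated 14-carbon phosphatidylcholine. OmpA is an ordinary folding substrate, so that concern is absent. Moving to thin phosphatidylcholine bilayers would let more OmpA fold unaided and could obscure a gate defect.

**3. How should she proceed?**

She should keep the extract, match the amounts of the two complexes, and include empty vesicles. At each time she should calculate folded/(folded + unfolded) from unboiled samples. Reproducibly slower folding with the altered complex can then be read as impaired function.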